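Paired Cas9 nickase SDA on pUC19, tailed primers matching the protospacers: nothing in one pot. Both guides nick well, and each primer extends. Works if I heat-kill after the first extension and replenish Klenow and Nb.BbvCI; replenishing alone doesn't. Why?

My best bet is that Cas9 stays bound after nicking and stops Klenow arriving from the other site. Each first-round strand then ends at the opposite protospacer's inner edge, so a primer confined to that protospacer has nothing to bind, and amplification never becomes exponential. Heating removes Cas9, whereas fresh enzymes cannot.

1. Lengthen the primers first. Keep the tail and the region complementary to the exposed flap, but continue the 3′ end into the duplex beyond the PAM-distal edge of the protospacer until this overhang alone has a predicted Tm above 50 °C, roughly 15 to 25 nt. The margin over 37 °C allows for gene 32 protein weakening the duplex. The threshold is empirical, so compare a few lengths. Also titrate the RNPs down three- and tenfold.
2. Check the geometry. You want H840A, which nicks the displaced strand, with the PAMs facing outward. D10A passes a nicking test but gives no free flap.
3. Heat may instead be separating the DNA strands. Titrate T4 gene 32 protein at roughly 1 to 5 µM to assist displacement, and confirm that your Klenow is exo-minus.

To distinguish these, split the first extension into untreated, heated and proteinase K treated portions, digesting at 37 °C. Column-purify the digest, then supply all three with fresh SDA mix. Rescue without heat implicates bound protein, while rescue only by heat implicates strand separation. Include a no-Cas9 control, since heated, nicked plasmid can support ordinary SDA. Your two-step protocol remains a usable fallback.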